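One part of driver vector to several thousand parts of amplifier vector can light up scattered neurons in the mouse hippocampus. The driver switches on the amplifier, which makes a fluorescent protein. Yet the same mixture can leave infected cerebellar Purkinje cells dark, probably because they need more driver to trip the switch. About one part in thirty labels some.

The general point is that a dose adequate for one target says little about another, and too small a dose can produce silence instead of a proportionately smaller signal.

**Exercise**

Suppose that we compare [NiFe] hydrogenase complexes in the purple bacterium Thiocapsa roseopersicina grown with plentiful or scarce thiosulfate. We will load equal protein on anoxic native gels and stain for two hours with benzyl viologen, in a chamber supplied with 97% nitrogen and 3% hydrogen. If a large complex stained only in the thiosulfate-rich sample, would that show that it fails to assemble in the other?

**Solution**

Absence is being inferred from one low dose, so anything with a higher requirement could be present and silent. Hydrogen corresponds to the driver, the complexes to the neurons, and the stain to fluorescence. An intact but less readily activated complex could be mistaken for an assembly failure. Dilute hydrogen can hide even a major form of cyanobacterial Hox, by an unresolved mechanism. In Thiocapsa this remains a suspicion.

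Neuron labellers limit their dose to keep labelling sparse, but an inventory needs every capable form to show. Seal a duplicate gel, including a hydrogenase-deficient control, in anoxic 1 mM benzyl viologen. Flush with 100% H2 at a vented station and maintain that atmosphere, matching the chamber gel's timing before continuing until no new bands appear. Count forms under pure hydrogen, and treat the chamber gel only as a comparison.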